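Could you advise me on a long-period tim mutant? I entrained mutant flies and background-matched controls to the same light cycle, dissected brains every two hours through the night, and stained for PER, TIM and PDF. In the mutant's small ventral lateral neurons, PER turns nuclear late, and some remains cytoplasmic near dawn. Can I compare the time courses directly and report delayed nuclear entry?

Staining patterns like yours arise as importin α1 binds TIM, which carries PER into the nucleus. Cultured S2 cells can apparently run short of this importin, so slow, partial entry there calls for a test with extra full-length protein. You measured pacemaker neurons in flies, however, where its normal supply does not appear to limit period.

Go ahead with the direct comparison. Code the slides, score PDF-positive neurons as nuclear, uniform or cytoplasmic, and compare genotypes using brains as replicates. If the shift repeats, report that the mutation delays nuclear accumulation.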